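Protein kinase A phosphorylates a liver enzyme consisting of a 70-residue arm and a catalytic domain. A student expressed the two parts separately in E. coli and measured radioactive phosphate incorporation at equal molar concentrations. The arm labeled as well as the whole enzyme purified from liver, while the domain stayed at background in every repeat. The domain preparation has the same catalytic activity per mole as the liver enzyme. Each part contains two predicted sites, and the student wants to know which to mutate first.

The label in a band equals the moles of protein, multiplied by the phosphates added per molecule, multiplied by the specific radioactivity of the ATP. With equal loading and a shared ATP mix, signal therefore tracks phosphates added, which depends on whether sites are both recognized and reachable.

A blank becomes misleading when a bacterial fragment misfolds and hides sites that the native protein would offer. Shorter, nested pieces are then needed before the region can be dismissed. Here, however, the domain is as active per mole as the liver enzyme, so it is properly folded. Its blank describes the native fold, and cutting it up could merely expose residues that are normally buried. The arm also accounts for the labeling of the whole enzyme.

The student should go ahead with the arm. Change its two candidate residues to alanine, singly and together, and repeat the assay with kinase-dead and no-substrate controls. Compare background-subtracted counts per mole with the unmodified arm, then confirm that the same substitutions remove labeling from the full-length enzyme.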